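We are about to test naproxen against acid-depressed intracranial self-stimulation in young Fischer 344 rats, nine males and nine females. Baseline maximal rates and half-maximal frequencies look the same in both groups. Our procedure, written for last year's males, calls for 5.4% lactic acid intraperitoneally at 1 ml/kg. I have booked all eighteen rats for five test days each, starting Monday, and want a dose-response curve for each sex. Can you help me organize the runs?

What stands out is that your Fischer females are about to receive a concentration chosen for males. Please do not give them 5.4%. Even one injection can virtually wipe out their responding, and two weeks may not bring it back. You would risk harming them and losing all their later tests. Despite those matching baselines, about 1.8% should depress their maximal rate as much as 5.4% does in males.

Avoid moving everyone to 1.8%, too. Males tend to show only a slight rightward shift there, which could flatter naproxen in that sex.

This guidance comes from limited work, the cause and duration of the lasting deficit are unknown, and results elsewhere are mixed. Use Monday to begin checking the concentrations in your colony.

1. From sigmoid fits, confirm that maximal rate (Rmax) and half-maximal frequency (EF50) have stayed within 15% of their means for five sessions. Save those means as each rat's reference.
2. Step a few females from 0.9% toward 1.8%, and a few males from 1.8% toward 5.4%, with recovery between exposures.
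3. Record the Rmax drop (pre minus post) and the log EF50 shift (post minus pre). Positive numbers show depression. An unchanged EF50 does not mean a female was unaffected.
4. Adopt one concentration per sex so that the Rmax drops are partial and alike. This matches behavior without proving equal pain or inflammation.
5. Before each further injection, require a return to the saved reference, since that day's difference score will miss carryover. Withhold acid and consult your veterinarian if a rat stays low.
6. Counterbalance your five days among vehicle, three naproxen doses and ketoprofen. Give ketoprofen at 3 mg/kg subcutaneously 30 minutes before acid, and look mainly for restored Rmax.
7. Fit the dose-response curves separately and label each with its acid concentration. Sex and concentration now vary together, and a dose that overcomes weak acid may fail against strong acid.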